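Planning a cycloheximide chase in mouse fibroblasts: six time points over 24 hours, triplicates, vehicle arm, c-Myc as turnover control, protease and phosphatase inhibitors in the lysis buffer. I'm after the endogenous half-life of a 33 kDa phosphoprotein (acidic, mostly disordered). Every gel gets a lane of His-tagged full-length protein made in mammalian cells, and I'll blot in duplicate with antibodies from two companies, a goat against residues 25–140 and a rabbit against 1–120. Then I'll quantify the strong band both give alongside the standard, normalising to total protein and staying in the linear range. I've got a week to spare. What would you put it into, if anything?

Six time points in triplicate, a vehicle arm and c-Myc should show whether translation stopped and whether a band decays. Total-protein normalisation and linear detection make that decay measurable, while the inhibitors limit proteolysis and dephosphorylation after lysis. Cycloheximide toxicity may affect the latest samples, but this would mainly limit the precision of a long half-life. None of these provisions establishes which protein is in the band.

Its identity rests on two antibodies agreeing and on migration beside the standard. The antibodies come from different companies and hosts, but their immunogens share residues 25–120, which is most of each. Both could therefore recognise the same sequence feature on an unrelated protein, making their agreement less independent than it appears. Strength of signal is no reassurance, since an abundant cross-reacting protein can easily outshine a scarce target.

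The His-tagged standard proves that the antibodies can bind the intended protein, but not that they bind only that protein in a fibroblast lysate. Its position is also a weak guide. Acidic, disordered proteins often migrate well away from their calculated mass, and although mammalian expression helps, the tag and cell-specific modifications can still separate recombinant and endogenous forms. An unrelated band could lie beside the standard while the real one runs faintly elsewhere.

The band may well be correct. If it is not, however, the chase would produce a clean, reproducible half-life for the wrong protein, with every planned control behaving properly. More replicates or time points could not reveal that error, whereas depleting the target could, and this fits within the time available.

The week should go into a knockdown in the same fibroblasts, using two independent siRNAs and a non-targeting control, with transcript loss confirmed by qPCR and lysates blotted with both antibodies after three to four days. If the strong band falls substantially with both siRNAs, the chase proceeds as planned. If another band falls instead, that is the one to quantify. If nothing falls despite good transcript depletion, cross-reaction or a very stable protein remains possible, and the chase should await a knockout comparison.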